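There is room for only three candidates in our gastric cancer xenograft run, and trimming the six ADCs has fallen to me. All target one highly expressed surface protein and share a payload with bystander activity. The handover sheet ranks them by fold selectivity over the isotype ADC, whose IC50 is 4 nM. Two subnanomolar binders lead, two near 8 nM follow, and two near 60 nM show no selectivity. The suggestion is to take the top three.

That ranking may simply restate affinity. With C set to the isotype IC50, C/(C + Kd) gives my 60 nM binders about 6% occupancy before allowing for avidity. The cells die nonspecifically before those antibodies can show anything, so relaxing the cutoff would not rescue them. Yet less trapping near vessels and slower target-mediated clearance could make one the winner.

I'll first check internalization, conjugate quality and specific binding after conjugation, going well above each Kd. From those that pass, I'll take one per affinity tier, varying epitopes where possible. The evidence is too slight to name an ideal Kd, which is another reason to keep the spread.

All three, plus isotype ADC, get equal molar doses at matched loading. I must protect the budget for successive threefold dose reductions and six to seven weeks of observation, or I risk an apparent tie. Satellite mice will supply tumors for human IgG staining at 24–72 hours, and blood sampling will run at least three weeks. I'll nominate whichever tolerable candidate holds off regrowth at low dose.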